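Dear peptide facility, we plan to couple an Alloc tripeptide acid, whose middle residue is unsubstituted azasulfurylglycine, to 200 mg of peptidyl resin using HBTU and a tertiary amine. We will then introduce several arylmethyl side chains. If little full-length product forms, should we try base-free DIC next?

Dear colleague, both methods put a sensitive backbone through activation. When a molecule offers a second reaction, the treatment can turn it into something else. Crystallographers face this when an N-oxide ligand goes into a crystal pure and appears as an isomer, probably through X-ray exposure.

Your fragment can break and attach mainly its N-terminal residue, so a low yield could be misread as sluggish coupling. Deprotonation of the sulfonyl-bound hydrazide nitrogen is the suspected cause, but omitting base is no safeguard, since DIC can cyclize such fragments.

Change the fragment first. Keeping Alloc, protect that nitrogen on the tert-butyl ester with Fmoc-OSu and sodium carbonate (1.2 and 1.4 equivalents). Cleave the ester, couple with DIC and HOBt, and confirm the mass by LC-MS. Cap before removing Fmoc with piperidine, then add your side chains.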